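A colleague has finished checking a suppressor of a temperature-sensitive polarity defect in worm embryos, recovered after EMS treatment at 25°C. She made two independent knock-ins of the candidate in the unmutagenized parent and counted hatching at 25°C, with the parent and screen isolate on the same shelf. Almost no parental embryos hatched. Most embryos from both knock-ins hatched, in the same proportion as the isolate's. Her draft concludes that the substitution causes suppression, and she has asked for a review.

Accept the conclusion, and finish the analysis at 25°C as she planned.

Testing only at the screening temperature can mislead when an isolate owes its survival partly to other variants in its genome. The candidate alone may then fall short of what an embryo needs, and it looks inactive until it is tested under slightly milder conditions. Her knock-ins, however, hatch as well as the isolate at the very temperature used for selection. The substitution is sufficient, and there is no missing rescue for background variants to explain. A series of cooler incubations would add nothing to the case for causality.

She should complete the usual steps.

1. Confirm by sequencing that both knock-ins carry the intended edit and retain the original temperature-sensitive mutation.
2. Check in her records that temperature was measured beside the plates, and that all strains were shifted at the same stage for the same time.
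3. Divide embryos hatched by embryos laid for each mother. Plot those values by strain, treating the mother as the replicate.
4. Report each knock-in separately against the parent and isolate, with the uncertainty in each comparison. Agreement between independent lines makes an accidental editing change an unlikely explanation.
5. If imaging is practical, score polarity in early embryos to see whether the underlying defect is corrected.

Two further strains would round out the description. Reverting the substitution in the isolate would test whether it is necessary there, and placing it in wild type would show whether it has a cost of its own. If it does reduce hatching, she should compare the double mutant with the product of the two single-mutant viabilities. Both strains can be scored at 25°C.

Her statement that the substitution suppresses the lethality can stand as written.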